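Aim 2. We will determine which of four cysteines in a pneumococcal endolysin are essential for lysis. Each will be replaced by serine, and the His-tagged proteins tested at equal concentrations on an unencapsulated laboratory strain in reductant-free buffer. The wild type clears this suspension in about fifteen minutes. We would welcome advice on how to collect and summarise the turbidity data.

Review: Your only guide to timing is the healthiest member of the set. A schedule built on such a case records delay in the others as incapacity. In mouse marrow cultures, the customary one-week harvest makes one class of progenitor seem barely able to produce dendritic cells, yet its output peaks after the second week, probably because it passes through several intermediate stages.

Here, a run fitted to the wild type could label a cysteine essential when replacing it merely postpones lysis.

Such mutants can follow a sigmoidal course, lagging for over an hour before lysing quickly and killing about as well as wild type. Please specify readings every minute for at least three hours, with brief shaking every five minutes and enzyme-free controls. Correct for control decay, fit sigmoids to the completed curves, and tabulate lag and maximal rate separately. Describe any flat trace as showing no lysis within the stated time and dose.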